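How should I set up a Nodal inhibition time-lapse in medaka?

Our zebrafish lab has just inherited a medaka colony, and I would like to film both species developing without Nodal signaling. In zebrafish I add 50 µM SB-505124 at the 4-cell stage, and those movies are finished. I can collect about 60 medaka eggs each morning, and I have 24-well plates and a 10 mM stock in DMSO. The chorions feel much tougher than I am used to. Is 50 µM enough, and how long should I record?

**Best answer**

The most important change is when you add the drug. Wait until the blastula stage, because medaka given SB-505124 earlier can be expected to disintegrate. Your 4-cell start works in zebrafish, but here it will probably leave you filming debris. The reason is unknown.

You also need much less drug. Despite the tough chorion, medaka respond to 7.5 µM.

1. Separate the eggs with forceps and leave the chorions on.
2. Plate them in inhibitor-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4, and keep them at 28 °C.
3. About 6–8 hours after fertilization, look for blastulae (stages 10–11). Go by their appearance and set aside any younger embryos. Don't drift into gastrulation, since Nodal will already have acted by then.
4. Add SB-505124 to 7.5 µM and leave it in. Stock volume is final volume × final concentration ÷ stock concentration, so you need 0.75 µL of your stock per mL. Give sibling controls the same amount of DMSO.
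5. Record every 5 minutes at 28 °C, from about 8 to 45 hours after fertilization. Don't worry if the early frames look normal, as the yolk, oil droplets and filaments obscure defects until late segmentation.
6. Score intact embryos for missing somites, severe central nervous system defects and cyclopia, which is frequent but not universal. Count disintegrated embryos separately.

If treated embryos fall apart while the controls live, check their stage at dosing first. If they survive with mild defects, adjust the concentration and keep the blastula start.

These conditions come from one strain in one laboratory, and it is unclear how often early dosing destroys embryos or how that depends on dose. For your colony, cross a few starting stages with a few concentrations, and score survival and defects separately.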